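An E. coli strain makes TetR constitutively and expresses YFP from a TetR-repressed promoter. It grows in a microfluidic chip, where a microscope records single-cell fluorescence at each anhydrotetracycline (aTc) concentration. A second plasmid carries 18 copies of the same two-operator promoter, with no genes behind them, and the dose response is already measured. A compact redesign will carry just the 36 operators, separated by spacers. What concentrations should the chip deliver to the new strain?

Most people would first count 36 operators in each design and reuse the old concentrations. Following the signal back to its source shows why that can miss the transition.

Fluorescence depends on free, active TetR, R. If T is the total TetR not inactivated by aTc, a simple balance gives

T = R + NR/(D + R),

where N is the number of added sites per cell and D is their effective dissociation constant. The reporter turns on when aTc pushes R below the level needed for repression.

Equal N implies equal R only if D is also equal. However, bare, spaced operators sequester TetR better than operators inside promoters, which in this model means a smaller D. Even a promoter without a gene can initiate transcription, and that may disturb binding. This explanation is unproven, and spacing may contribute.

A smaller D lowers R at every dose. Without aTc, leak therefore rises. Less aTc is needed to release the reporter, so the midpoint falls. Saturated output changes comparatively little, so fold induction falls too.

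The procedure follows from this.

1. Calculate N as repeats × operators per repeat × plasmid copy number.
2. Build both designs at several matched counts, including some below 36 per plasmid. Give bare arrays varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator.
3. Extend the aTc series downward, including zero, and run an empty-backbone control.
4. Fit mean fluorescence to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with dose I, leak αk, amplitude k, midpoint K and steepness n. Omit K for nearly flat curves.
5. Plot K, leak and fold induction against N. Counts giving equal effects reveal relative potency, for which no general factor exists.
6. Choose the shortest adequate array, inspect the images for increased cell-to-cell variation, and confirm array length by digest after passaging.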